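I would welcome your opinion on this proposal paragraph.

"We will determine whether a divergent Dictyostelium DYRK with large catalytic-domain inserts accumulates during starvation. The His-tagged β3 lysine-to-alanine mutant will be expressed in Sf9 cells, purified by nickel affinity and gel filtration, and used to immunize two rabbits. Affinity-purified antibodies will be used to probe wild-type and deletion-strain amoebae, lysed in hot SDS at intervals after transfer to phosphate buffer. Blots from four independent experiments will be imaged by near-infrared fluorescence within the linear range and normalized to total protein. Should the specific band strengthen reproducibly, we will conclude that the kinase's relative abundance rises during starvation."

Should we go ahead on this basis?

One thing to consider is whether antibodies raised against the mutant will recognize the kinase that the amoebae make. DYRKs normally autophosphorylate an activation-loop tyrosine as they fold, so the lysine mutant will probably lack that phosphate and may fold somewhat differently. This would matter for an activity assay or a phosphospecific reagent. Here, polyclonal antibodies should recognize many epitopes on a denatured protein whose sequence is almost identical to the immunogen. For the same reason, changing phosphorylation during starvation is unlikely to mimic accumulation, and the large inserts simply offer more epitopes.

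Antibodies against the His tag, Sf9 contaminants or conserved kinase motifs could produce extra bands. However, the deletion strain, sampled over the same time course, identifies which band depends on your gene.

The kinase could also be lost between cell and blot. Dictyostelium is rich in proteases, and a protein that moves into the nucleus or cytoskeleton could drop out of a mild extract. Lysing whole cells in hot SDS largely closes both routes. Resistant spores should not form in ordinary buffer starvation, and incomplete transfer of a large protein should affect all time points similarly.

Finally, starving amoebae consume their own protein, so a stable kinase could become a larger share of the total without gaining any copies per cell. That would undermine a claim of increased synthesis, but your conclusion concerns relative abundance, which is exactly what total-protein normalization measures. It also avoids relying on a housekeeping protein that changes during development.

I would go ahead as planned. I am fairly confident that these risks are small, and that a reproducibly stronger specific band would support the conclusion as you have worded it.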